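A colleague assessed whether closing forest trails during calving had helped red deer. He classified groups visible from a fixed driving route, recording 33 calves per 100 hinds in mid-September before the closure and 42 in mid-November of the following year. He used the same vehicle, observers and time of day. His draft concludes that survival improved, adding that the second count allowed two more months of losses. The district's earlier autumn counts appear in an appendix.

The conclusion does not yet follow, because those two months could have raised the ratio. A roadside count samples the deer that show themselves. If hinds with calves join open-ground groups later than other hinds, more calves will be seen per hind even as fewer remain alive. Consistent fieldwork cannot remove that effect. Autumn increases occur in caribou counts, although their cause is unconfirmed and their size should not be assumed for red deer.

The appendix offers a check. He should model ratio against day of year and year, give each herd a random intercept, and keep growing and declining periods apart. This works only if count dates have not drifted in step with year.

He should then multiply the daily slope by the roughly 60 days separating the calendar dates and subtract that from 42. The revision should show this result at both confidence limits of the slope, with sampling error for both counts. If it cannot be distinguished from 33, these counts establish no survival change to credit to the closure.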